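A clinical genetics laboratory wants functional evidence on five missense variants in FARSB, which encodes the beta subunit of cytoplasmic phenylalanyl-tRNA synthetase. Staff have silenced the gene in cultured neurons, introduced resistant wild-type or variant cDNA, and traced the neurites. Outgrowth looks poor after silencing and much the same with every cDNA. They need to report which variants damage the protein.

Variants cannot be graded until the wild-type construct rescues. FARSB functions in a complex with the catalytic subunit FARSA, and the neuron's own FARSA may be insufficient to accommodate the introduced protein. Failed wild-type rescue therefore does not establish that the silencing reagent acts off target, and failed variant rescue is so far uninformative.

Rebuild the assay around co-expression. In silenced neurons, compare empty vector, wild-type FARSB, FARSA, and both subunits against a non-targeting control, using promoters active in the same cells. The need for added partner varies between complexes and should not be assumed for this one, so let these groups decide. If only the pair restores outgrowth, find the lowest FARSB dose that does so fully, and check that the pair leaves unsilenced neurons unaffected.

Then substitute each variant, keeping FARSA present and protein levels comparable to wild type. A variant that now falls short has evidence of impaired function. One that rescues is not necessarily benign, because forced co-expression can conceal instability. Measure its solubility and the enzyme's activity separately before writing the report.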